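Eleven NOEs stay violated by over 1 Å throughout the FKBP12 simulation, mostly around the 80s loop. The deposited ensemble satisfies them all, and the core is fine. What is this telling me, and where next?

Most likely the 80s loop is stuck in a conformation that differs from its main solution state. It is a mobile flap beside the binding site, and its rearrangements can be much slower than a typical simulation, so a crystal or ligand-bound start can bias a whole run. The next possibilities are a local force-field bias, or a few unreliable restraints. The deposited ensemble was fitted to these NOEs, so its agreement isn't independent evidence.

First confirm that you average r⁻⁶ over frames, since plain mean distances exaggerate violations in mobile loops, and that ligand state, pH and His87 protonation match the experiment. Then plot the eleven distances from the starting structure through equilibration, alongside the loop's backbone and χ1 angles. Violations present from the outset suggest trapping, while those appearing as position restraints are released suggest the setup or force field. If most involve one residue, a single wrong rotamer, flipped peptide or misassignment could explain them. Where its ring or stereospecific assignments are doubtful, rescore them as ambiguous and report both results.

The most useful next experiment is to start from three to five different deposited models and run each unrestrained for 300 to 500 ns. Pool equal lengths of these runs into one r⁻⁶ average as well as scoring each, since different loop states may satisfy the NOEs only together. If the NOEs stay satisfied, your original start was probably the problem. If the loop repeatedly moves to the same violating state, repeat with another force field, such as ff19SB with OPC water or CHARMM36m. If every run simply stays where it began and you need populations, use REST2 on the loop. A minor state can be enough, since a contact at 3 Å for just 10% of the time averages to about 4.4 Å.

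If the same violations survive all that, examine those peaks for overlap, misassignment or spin diffusion, and check the loop against chemical shifts and order parameters. Should you just need a realistic loop ensemble, apply time-averaged distance restraints and validate against data you left out.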